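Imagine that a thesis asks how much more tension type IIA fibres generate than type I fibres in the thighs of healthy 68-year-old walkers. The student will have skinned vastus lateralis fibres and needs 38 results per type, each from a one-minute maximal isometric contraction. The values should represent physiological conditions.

**Which temperature should she choose?**

She should choose 37°C, because cool measurements need extrapolating. Properly prepared, both types withstand roughly three minutes of maximal isometric activation there.

**What preparation does that take?**

She follows the complete protocol, fixing the ends with glutaraldehyde, activating first at 15°C, relaxing, resetting length and warming over 1–2 minutes before reactivating. Oscillations stay at 0.05% of fibre length. Under other protocols, warm IIA fibres can deteriorate.

**How many fibres should she allow?**

About 95% will be usable, so she should budget a little over 40 per type.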